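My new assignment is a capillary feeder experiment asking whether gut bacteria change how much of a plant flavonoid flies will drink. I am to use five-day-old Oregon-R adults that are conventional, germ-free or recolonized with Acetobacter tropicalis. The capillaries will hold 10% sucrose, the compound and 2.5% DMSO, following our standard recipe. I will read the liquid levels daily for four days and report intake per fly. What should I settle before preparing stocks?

I need to settle the solvent level. Copying the recipe is tempting, but 2.5% DMSO in sucrose solution causes significant mortality in young germ-free Oregon-R adults, even though conventional ones tolerate it. I can't count on capillary delivery to prevent that. Dying flies could lower my intake readings and make the compound seem more repellent without bacteria. Controls run alongside would tell me only after every dose was compromised.

These are my steps.

1. I will design all three groups around 0.25% DMSO. Each dose needs its own 400× stock, with 5 µL going into a final 2 mL of sucrose solution. Conventional flies get the reduction too, so that solvent level doesn't vary with microbial status.

2. Before using any flavonoid, I will offer each group 0%, 0.25% and 2.5% DMSO through the capillaries for the full four days. Three groups, three levels and three vials apiece make 27 vials. I will count deaths daily.

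3. I will read the solvent-free vials first. Poor survival there would mean fixing the feeders or the rearing before going further.

4. I will compare each solvent level with 0% within each group. The recolonized flies need this as much as the others, since it is unproven that restoring bacteria restores tolerance. Even 0.25% has to pass.

5. I will choose a single level according to the most sensitive group. If that group loses extra flies at 0.25%, I will go lower and repeat the check.

6. In the main run, every group will have both vehicle and solvent-free vials, and I will include the usual fly-free vials to correct for evaporation.

The figure I report for each microbial condition will be intake per living fly with flavonoid minus intake per living fly on that condition's own vehicle.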